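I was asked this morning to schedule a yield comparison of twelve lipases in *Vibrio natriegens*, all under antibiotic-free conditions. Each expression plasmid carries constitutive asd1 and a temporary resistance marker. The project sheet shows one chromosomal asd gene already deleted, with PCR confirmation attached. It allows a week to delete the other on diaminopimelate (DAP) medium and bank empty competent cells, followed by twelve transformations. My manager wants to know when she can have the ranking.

Every date depends on that bank of empty cells, and I doubt it can be made. Without either asd gene, *V. natriegens* seems not to survive even on DAP, possibly because too little gets inside. I should bank a helper-carrying host instead.

First I need a curable helper expressing asd1 constitutively, free of the guide target and homology arms, and compatible with both the editing and lipase plasmids. Only once it is established will I delete the remaining gene, selecting for helper and editor on salt-supplemented medium. I will confirm by external PCR and sequencing, cure the editor and freeze the bank.

Each lipase plasmid then enters before the helper leaves. I must verify helper loss, because a lingering helper would remove the selection and could distort the ranking. Retention checks and yield assays follow.

Neither the uptake explanation nor this workaround is proven here, so an empty-vector edit on DAP will run alongside.

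I will budget for helper construction and twelve swaps, and commit to a date once the deletion is verified.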